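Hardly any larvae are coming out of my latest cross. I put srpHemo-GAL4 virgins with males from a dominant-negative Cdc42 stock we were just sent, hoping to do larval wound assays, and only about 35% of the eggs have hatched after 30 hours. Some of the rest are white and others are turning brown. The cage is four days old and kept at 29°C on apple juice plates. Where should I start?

Start by separating unfertilized eggs from dead embryos, because you probably have both. Eggs that stay white are usually unfertilized, while brown ones generally developed and died.

1. Cover about 100 eggs, aged four to six hours, with halocarbon oil and score development. If many are undeveloped, add young males and fresh yeast, and keep the cage at 25°C, since 29°C reduces male fertility.

2. Check the new stock's genotype. If it is balanced and the transgene is lethal with your driver, your survivors may mostly be balancer larvae, useless for the assay. A fluorescent balancer lets you tell.

3. Cross the driver and the Cdc42 males separately to wild type, alongside your cross, at both 25°C and 29°C. Browning only in your cross points to dominant-negative toxicity, my best bet for the deaths, since GAL4 is stronger at 29°C and srpHemo is not perfectly hemocyte specific. Poor hatching in a control implicates that parent or the temperature.

If toxicity persists, add tub-GAL80ts, keep the embryos at 18°C, and shift larvae to 29°C for 24 to 48 hours before wounding. Switching to HmlΔ-GAL4 may be simpler, as it largely spares embryogenesis and is better suited to larval hemocytes, so I would set up that cross now.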